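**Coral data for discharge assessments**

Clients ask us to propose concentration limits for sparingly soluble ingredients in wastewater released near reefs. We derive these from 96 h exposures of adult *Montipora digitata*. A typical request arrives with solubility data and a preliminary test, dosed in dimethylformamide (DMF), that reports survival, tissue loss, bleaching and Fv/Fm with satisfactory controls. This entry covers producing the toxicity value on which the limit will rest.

1. **Check whether the preliminary test scored mesenterial filament ejection.** DMF can make corals discharge these digestive threads below the customary 100 µL/L, while the reported endpoints can stay quiet at many times that amount. Without this score, the limit might rest on animals already stressed.

2. **Prepare a solvent-free stock.** This matters most, because it removes that doubt. Stir excess ingredient in seawater, in glass, for at least 48 h at test temperature. Let it stand for at least an hour, then collect the central 80% by glass pipette to exclude particles. Very hydrophobic or unstable ingredients may need passive dosing or flow-through exposure.

3. **If DMF is required, use about 6 µL/L or less in every treatment.** Evidence is limited to one clone, so verify this dose with seawater and solvent controls, scoring ejection and deep polyp retraction by stereomicroscope. If solvent controls respond more often, lower the dose and flag possible confounding.

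4. **Space the dilutions using a pilot.** Bleaching can begin hundreds of times below lethal levels. House six fragments per group individually so that replicates are independent.

5. **Include 38 µg/L nominal copper.** It demonstrates that bleaching is detectable and should not affect survival or Fv/Fm.

6. **Replace solutions at 48 h and analyse fresh and spent water.** Losses above 20% require more frequent changes. When 100 × measured/nominal lies outside 80–120%, use mean measured concentrations, since overstated exposure gives a lax limit.

7. **Validate the negative controls.** Proposed criteria are no deaths, tissue loss in at most one fragment, initial Fv/Fm of at least 0.45, and bleaching no greater than 30%. Bleaching is greyscale brightness gain between standardized photographs, scaled experiment-wide as 100 × (value − minimum)/(maximum − minimum).

8. **Carry forward the lower of the bleaching EC50 and LC50.** The assessment should reflect the more sensitive response.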